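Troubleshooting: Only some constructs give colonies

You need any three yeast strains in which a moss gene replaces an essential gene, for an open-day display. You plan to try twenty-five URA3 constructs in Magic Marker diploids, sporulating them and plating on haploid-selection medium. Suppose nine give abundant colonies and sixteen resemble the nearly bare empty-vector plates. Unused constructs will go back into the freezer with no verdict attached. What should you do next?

Carry on with the nine that grew. Blank plates become a problem when they are used to say that a gene cannot replace its yeast counterpart. This kind of plating can leave about a third of real rescues unseen, including partial ones and those by yeast's own genes, with results varying among laboratories. A project that reports failures should compare its plating with tetrads from ordinary heterozygotes, and dissect all its negatives unless the methods match and native-gene controls succeed.

Your project needs three working strains and draws no conclusion about the rest. A rescue overlooked among the sixteen costs you nothing, so plating alone serves the purpose. Finish the screen in the normal way.

1. Rank the nine by how clearly they outgrow their own empty-vector plates. Favor vigorous colonies, which will be easy to maintain and display.
2. Pick a few well-separated colonies for each of the best candidates. Taking four or five constructs forward leaves you some spares.
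3. Streak them for single colonies on fresh haploid-selection medium containing G418 and lacking uracil. This gives pure isolates that carry both the deletion and the plasmid.
4. Patch the isolates onto 5-FOA, as you would for any replacement strain, and keep those that fail to grow there. These are the ones that depend on the plasmid.
5. Grow the chosen isolates from the selection plates and freeze glycerol stocks. Label each with the deleted yeast gene, the moss gene and the vector.
6. Return the other constructs to the freezer as planned, with the sixteen listed as unresolved.
7. A few days before the event, streak your three healthiest replacement strains onto fresh plates, grow them at 30°C, and seal the plates for the display.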